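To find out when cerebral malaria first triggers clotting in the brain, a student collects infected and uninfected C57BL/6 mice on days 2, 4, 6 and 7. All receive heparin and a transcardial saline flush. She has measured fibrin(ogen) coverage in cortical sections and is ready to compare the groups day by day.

**1. How does the stained area arise?**

It represents material lodged firmly enough to survive flushing. Early coagula move and dissolve, so they probably wash out, while heparin inhibits further clotting. Her onset could be days late despite matched controls.

**2. What should she measure?**

She needs unflushed vessels in living, heparin-free mice, both infected and uninfected. She injects green fluorescent fibrinogen (100 µL, 1.5 mg/mL, intravenously) 48 and 24 hours beforehand and labels plasma with 2% Evans blue (4 mL/kg intraperitoneally). Through carefully thinned skull, she collects two-photon stacks at four to six sites and 15–45-minute movies, counting bright moving aggregates separately from stationary plugs. If day 2 is positive, she samples earlier.

**3. How can she check whether sections miss a stage?**

She perfuses and stains the imaged brains. Coagula visible in life but missing afterwards indicate that they do. This check matters because washout is unproven and turnover could contribute. She reports first coagula and first perfusion-resistant deposits separately, limiting her live findings to superficial cortex.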